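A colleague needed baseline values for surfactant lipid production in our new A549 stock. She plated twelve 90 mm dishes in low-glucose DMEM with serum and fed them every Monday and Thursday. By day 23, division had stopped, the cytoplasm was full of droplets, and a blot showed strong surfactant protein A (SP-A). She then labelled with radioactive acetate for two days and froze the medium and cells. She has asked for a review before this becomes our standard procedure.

Repeat the baseline with a day 7 harvest, and write that day into the procedure. Plate 200,000 cells per dish, change to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5, and collect 48 hours later. Report secretion as extracted lipid counts per millilitre times medium volume, divided by cell protein.

None of her three signs establishes that the cells were ready. Growth arrest accompanies metabolic decline in crowded dishes, droplets can be stored sterol esters, and SP-A rebounds in old cultures that secrete poorly. At the age she harvested, phosphatidylglycerol synthesis is likely to have nearly stopped, and about a third of the cells may be dead or dying despite regular meals of fresh medium. Their membranes could contribute counts that she would read as secretion. The repeat should therefore include an unlabelled companion culture stained with annexin V and propidium iodide.

Evidence for the late deterioration is firmer than evidence for the best day. Extra dishes ending on days 4 and 10 would check the timing for our stock.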